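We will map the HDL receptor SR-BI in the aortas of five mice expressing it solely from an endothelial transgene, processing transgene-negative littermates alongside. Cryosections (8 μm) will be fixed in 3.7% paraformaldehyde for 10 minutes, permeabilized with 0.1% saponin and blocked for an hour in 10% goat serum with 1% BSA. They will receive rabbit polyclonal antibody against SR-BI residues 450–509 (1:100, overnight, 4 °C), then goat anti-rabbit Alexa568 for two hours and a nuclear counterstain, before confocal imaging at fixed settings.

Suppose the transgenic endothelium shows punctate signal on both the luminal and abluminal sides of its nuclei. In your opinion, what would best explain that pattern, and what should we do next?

Let's ask what besides the receptor's own distribution could make those dots. Saponin binds cholesterol and disturbs the membranes SR-BI occupies, and two antibody layers can cluster mobile proteins. However, we fix first, and formaldehyde enters an 8 μm section quickly. Residual movement might sharpen puncta, but is unlikely to carry much receptor around to the opposite face of the cell.

Aldehyde fixation can add to the autofluorescence of the elastic lamina just beneath the endothelium, and antibodies can stick or aggregate. Elastin gives continuous wavy bands, though, and both backgrounds should appear equally in our littermates, which lack SR-BI.

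Then we have geometry. Endothelium is mostly too thin for confocal imaging to separate its faces, but the nucleus holds them roughly a micrometre or more apart. We can therefore distinguish the sides there, although we cannot separate surface membrane from vesicles just beneath it.

If the littermates lack the puncta, our best explanation is real SR-BI in membrane clusters or vesicles on both sides of the cell. That fits a role in HDL transport across the endothelium without demonstrating it. Next we should locate the puncta by immunogold electron microscopy and compare passage of labelled HDL into the aortic wall between the genotypes.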